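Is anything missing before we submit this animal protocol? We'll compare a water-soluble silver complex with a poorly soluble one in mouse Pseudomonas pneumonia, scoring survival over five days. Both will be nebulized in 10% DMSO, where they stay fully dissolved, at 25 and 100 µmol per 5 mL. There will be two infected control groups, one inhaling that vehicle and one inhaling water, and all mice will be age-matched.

Best answer: Precipitation in the nebulizer would be the standard query, but you say both compounds remain in solution.

The gap is that your solvent is only ever tested by itself. Something can be harmless alone and still change the outcome in combination with a drug. Two controls that agree perfectly would say nothing about that, and including the solvent in every treatment doesn't make it go away.

Your soluble complex is the likely casualty. In this model, such compounds appear to forfeit most or all of their high-dose survival benefit in 10% DMSO, so the dose response runs backwards. The finding is unexplained and thinly supported, but you could easily see similar controls, declare DMSO innocent, and blame the compound.

Because DMSO appears to interact with dose, you can't balance it out by giving it to both drugs. Keep both shams, and make sterile water the main vehicle for the soluble complex, at 25 and 100 µmol. Its existing DMSO groups then become bridging arms, so this costs only two more groups. At each dose, subtract the matching sham's survival, then take benefit in DMSO minus benefit in water, with a confidence interval. If the vehicles give different benefits, describe your head-to-head result as a comparison of formulations.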